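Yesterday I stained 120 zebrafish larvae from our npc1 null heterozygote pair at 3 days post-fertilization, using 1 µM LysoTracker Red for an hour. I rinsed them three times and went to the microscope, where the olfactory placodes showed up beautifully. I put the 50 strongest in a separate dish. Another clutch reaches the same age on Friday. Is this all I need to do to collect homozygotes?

**Best answer:** A clutch of 120 should contain about 30 homozygotes, so your dish of 50 very likely includes plenty of siblings. You looked when all the genotypes were full of dye and the mutants had only a slight edge. Trimming your selection to the top 30 would still rely on that weak difference.

On Friday, stain and rinse as before, with a dish of known wild types in parallel. Then put both dishes, in clean egg water without dye, into a dark 28.5°C incubator for two hours. Don't worry about losing the signal. Mutant placodes hold it for several hours, probably because their lysosomal compartment is enlarged, while normal placodes go dim.

Afterward, anesthetize with 0.16 mg/ml tricaine and keep only fish whose placodes still shine strongly. Should the wild types remain bright, replace the water and give everyone longer.

Nearly all your picks should then be homozygous, although supporting data are sparse and it is unclear how many mutants get missed. Genotyping some keepers and some rejects will check both points.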